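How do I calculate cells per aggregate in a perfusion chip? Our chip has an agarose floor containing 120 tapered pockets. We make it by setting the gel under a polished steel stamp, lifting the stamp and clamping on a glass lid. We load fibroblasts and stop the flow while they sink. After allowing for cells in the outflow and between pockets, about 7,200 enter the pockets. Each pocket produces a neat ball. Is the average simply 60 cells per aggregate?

The detail that stands out is lifting a steel stamp from set gel. That can leave the pocket sides rough enough to hold cells physically, however non-adhesive the agarose and however shiny the stamp. Your accounting shows that 60 cells enter an average pocket, so 60 is the most an average aggregate could start with.

Anywhere from one cell in ten to one in two might lodge on the way down. Waiting helps little, because most stay put for days, and the others make a neat ball anyway. Those proportions are tentative and may differ in a chip.

Load fluorescently labeled cells into a spare chip from each casting batch. At your chosen time zero, take z-stacks from lip to base in several pockets. Subtract the mean number of cells outside the aggregate from 60 to estimate the mean starting count. Verify it by counting nuclei in a few newly formed aggregates.

Publish loading and starting counts separately, including the standard deviation, pockets examined and timing. If virtually every cell has joined, 60 stands.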